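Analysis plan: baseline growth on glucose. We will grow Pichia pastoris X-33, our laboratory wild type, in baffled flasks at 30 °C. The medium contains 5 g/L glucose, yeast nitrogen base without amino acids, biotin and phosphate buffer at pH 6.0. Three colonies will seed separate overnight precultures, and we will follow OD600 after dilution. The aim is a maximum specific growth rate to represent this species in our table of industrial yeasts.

Two amendments are needed. The species entry will come from Y-11430 (CBS7435), the unmutagenized ancestor, and X-33 will be measured with histidine. Although sold as wild type, X-33 has a defective His4 (C557G) and over 70 other mutations inherited from GS115. In the proposed medium, its rate may reflect slow histidine synthesis and understate what glucose supports.

1. We will add 40 mg/L filter-sterilized L-histidine to both preculture and main culture. The expected 2.5 g/L of dry cells needs roughly 25–38 mg/L.
2. Both strains will be grown in triplicate at 0, 40 and 80 mg/L.
3. We will read OD hourly and take µ as the slope of ln(OD) against time, using only exponential growth.
4. The dose will be accepted if doubling it does not raise µ, and increased otherwise.
5. Because the size of the bias is poorly established, we will calculate it locally as 1 − µ(without)/µ(with).

The ancestor should barely respond, and any remaining gap would suggest effects of X-33's other mutations. Every rate will be listed with its strain and supplement.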